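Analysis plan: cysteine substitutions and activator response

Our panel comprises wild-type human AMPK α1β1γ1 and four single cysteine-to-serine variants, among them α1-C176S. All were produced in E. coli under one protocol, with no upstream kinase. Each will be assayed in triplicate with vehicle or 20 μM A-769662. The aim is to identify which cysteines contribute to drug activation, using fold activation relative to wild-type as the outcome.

Equalise phosphorylation before scoring the panel. C176S is expected to lack the β1-Ser108 autophosphorylation that wild-type acquires in bacteria. That phosphate steadies the drug pocket, so untreated samples would make Cys176 look directly necessary for activation.

Blot every variant for pSer108, pThr172 and total subunits, since evidence for C176S is sparse and does not predict the others. Incubate all proteins with CaMKK2 and MgATP until both sites plateau, confirm occupancy by mass spectrometry if available, and only then calculate fold activation. C176S should now respond to the drug.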